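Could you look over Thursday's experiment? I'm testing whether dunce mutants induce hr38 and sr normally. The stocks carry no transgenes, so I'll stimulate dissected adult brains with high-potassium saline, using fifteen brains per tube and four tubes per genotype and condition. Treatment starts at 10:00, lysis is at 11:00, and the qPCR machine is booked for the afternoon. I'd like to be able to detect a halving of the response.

Your signal comes from mRNA that builds up after neurons depolarize, and in potassium-treated fly brains that buildup is slow. An hour is enough after optogenetic or thermogenetic firing, but at 11:00 even your wild type will probably show only two- to threefold more hr38, with sr barely raised. You would be looking for a defect in a response that has hardly begun, so move lysis to 11:30.

1. Prepare saline with 90 mM KCl, removing as much NaCl, in millimoles, as you add extra KCl.
2. For each genotype, lyse a freshly dissected set and keep another in normal saline until 11:30.
3. Leave treated brains in KCl for the whole 90 minutes, then lyse them at once.
4. Make hr38 your primary readout, normalized to a stable reference and compared with that genotype's saline tubes.
5. Check your replicate spread against one cycle, which is what a halved fold change represents.

Ninety minutes rests on limited evidence. Spare wild-type tubes taken at 11:00 and 12:00 would show how well it suits your preparation.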